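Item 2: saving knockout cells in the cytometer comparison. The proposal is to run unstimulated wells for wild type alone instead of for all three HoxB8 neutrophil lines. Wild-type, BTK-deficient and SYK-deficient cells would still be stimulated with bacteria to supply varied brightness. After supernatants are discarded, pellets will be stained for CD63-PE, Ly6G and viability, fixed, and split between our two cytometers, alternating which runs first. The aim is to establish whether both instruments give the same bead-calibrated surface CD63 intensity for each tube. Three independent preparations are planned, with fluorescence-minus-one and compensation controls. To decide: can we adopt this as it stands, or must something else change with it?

An unstimulated knockout well shows where that line's CD63 starts, which matters when calculating how much degranulation depends on BTK or SYK. Here, though, each tube is compared with itself on a second instrument. A different resting level in a knockout would be present in both halves.

What do the bacteria do besides raise CD63? They can kill cells, promote clumping and add small particles to the sample. The viability stain and Ly6G, with ordinary scatter gating, identify the live neutrophils, and unstimulated knockouts would not remove any of these effects from the stimulated tubes. Discarding the supernatant loses secreted granule contents, but the measurement concerns only what stays on the cell surface.

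Fixation can alter autofluorescence and PE brightness. Could that masquerade as an instrument difference? Staining and fixation both precede the split, so both cytometers receive the same material. If their optics respond differently to it, that is part of the disagreement being sought. Signal may also drift while a sample waits, but alternating the running order keeps that from consistently favouring one machine.

The Ly6G and viability dyes can spill into the PE detector to different degrees on each instrument. Compensation and fluorescence-minus-one controls address this, and neither depends on resting knockout cells. Nor does the bead calibration.

Does the smaller design lose part of the brightness range? Unstimulated wild type supplies dim cells, stimulated wild type supplies bright ones, and the stimulated knockouts will probably fall between them or near the bottom. Resting knockouts would most likely add more points at a dim end that is already represented. Even if a knockout responds unexpectedly, its tube still provides a valid pair of readings, and three independent preparations show whether the agreement repeats.

The omitted wells would therefore use scarce cells to answer a biological question that this comparison does not ask. Adopt the proposal as it stands.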